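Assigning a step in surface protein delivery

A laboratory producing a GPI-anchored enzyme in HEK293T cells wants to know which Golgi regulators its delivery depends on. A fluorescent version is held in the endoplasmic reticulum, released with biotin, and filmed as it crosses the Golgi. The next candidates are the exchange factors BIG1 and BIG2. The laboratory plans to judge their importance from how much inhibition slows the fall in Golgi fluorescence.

That comparison alone understates their role. When BIG1/2 are inhibited, microtubule-dependent tubules continue to remove cargo, apparently without sorting it. A modest delay can therefore become a block once microtubules are removed.

1. Use cells carrying GBF1-M832L, so that brefeldin A inhibits BIG1/2 without collapsing the Golgi.
2. Prepare control and inhibited cultures, each with and without 10 µM nocodazole. This is the decisive comparison. Begin nocodazole four hours before release and maintain it. Confirm that stacks scatter and controls still export.
3. With cycloheximide present, add 10 µM brefeldin A at release or five minutes later. In an additional arm, wash it out after 60 minutes. Export should resume even in nocodazole.
4. Film for two hours, using a Golgi marker to mask every stack. Quantify arrival separately, since late delivery can resemble slow departure.
5. Fit F(t) = A·exp(−t/τ) + C from the peak, or from the post-washout peak. Here τ is the exit time constant, A the amplitude and C the plateau. Report flat traces as the fraction retained.
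6. Compare τ(inhibited)/τ(control) between microtubule conditions over independent experiments. A larger ratio, or a block, in nocodazole suggests a bypass.
7. With microtubules intact, look for excess tubules and co-release the cation-dependent mannose 6-phosphate receptor. Shared tubules suggest failed sorting.
8. Locate retained cargo by high-resolution imaging with Rab11, because attached recycling endosomes can lie inside the mask. BIG1/2 inhibition should hold it in the trans-Golgi network.
9. Corroborate by knockdown, expecting a delay, possibly because some protein remains.

The result establishes a role in microtubule-independent export. Nocodazole is nonphysiological, so it cannot show what fraction of normal enzyme delivery needs BIG1/2. Evidence for cargo mixing rests on few cells, and it should be checked with the enzyme in hand.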